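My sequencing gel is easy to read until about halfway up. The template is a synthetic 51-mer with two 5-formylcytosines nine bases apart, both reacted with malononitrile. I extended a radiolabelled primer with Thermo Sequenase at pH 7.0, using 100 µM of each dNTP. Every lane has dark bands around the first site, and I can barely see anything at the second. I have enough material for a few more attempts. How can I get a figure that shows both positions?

Most people would add dATP, reasoning that this adduct behaves as T. That would darken your unwanted bands. At neutral pH, Thermo Sequenase can place A or G there, and the strands that receive A are the ones that pause. With two sites, they face that risk twice.

Drop dATP to 37.5 µM and bring dGTP up to 150 µM, with the other two at 75 µM. Incubate 4 pmol template, 3 pmol primer and 2 U enzyme per 10 µL for two hours at 60 °C. Your A, G, C and T tubes need 1.125, 4.5, 2.25 and 3 µM of their respective ddNTPs.

Both sites may now resemble C, because ddGTP terminates there. For the figure, add a lane with 112.5 µM 3,7-dideaza-ddATP, which may need custom synthesis, and another without terminator. Mark an adduct only where the former is much stronger.

Experience with this mix is limited to a few short templates. If the terminator-free lane still stalls badly, reduce dATP relative to dGTP again, scaling their ddNTPs accordingly and watching for fresh stops from dATP shortage.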